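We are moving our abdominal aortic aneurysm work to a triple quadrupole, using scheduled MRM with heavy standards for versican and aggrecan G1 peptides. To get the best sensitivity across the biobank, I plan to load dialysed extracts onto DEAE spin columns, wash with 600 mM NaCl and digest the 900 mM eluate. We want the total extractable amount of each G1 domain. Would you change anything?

Yes, run the assay on unfractionated extract. Your wash removes cleaved G1, which lacks glycosaminoglycan chains, and heavy peptides added afterwards cannot correct for that. Proteoglycans gain only about threefold overall, so expect a net drop in G1 signal. G3 tends to increase, and whole-protein sums can mask both changes. Losses for individual peptides are not established, so first inject equal peptide loads of extract and eluate from a few specimens. Each eluate-to-extract ratio approximates target recovery divided by total protein recovery, and a value below one means the column costs you signal.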